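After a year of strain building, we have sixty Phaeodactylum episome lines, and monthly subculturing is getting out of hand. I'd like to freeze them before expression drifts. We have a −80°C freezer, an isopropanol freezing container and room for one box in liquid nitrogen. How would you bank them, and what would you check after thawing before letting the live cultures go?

I'd keep one master vial per line in liquid nitrogen, which fits an 81- or 100-place box, and three more at −80°C. Viability can decline over months at −80°C, so treat those as short-term copies. Use the spare nitrogen slots for test vials, wild type and irreplaceable lines.

1. Pilot the method on wild type and three representative lines, comparing 5% and 10% DMSO. If recovery is poor, try cells grown at half salinity, or 10% methanol.
2. Grow the lines under selection to late exponential phase. Check for contamination and record expression now as your baseline.
3. Resuspend in antibiotic-free medium at about 4 × 10⁷ cells/mL, add an equal volume of double-strength cryoprotectant in medium, and dispense 1 mL per vial. Allow 10 to 15 minutes in dim light.
4. Cool in the isopropanol container at −80°C for at least four hours, then move the masters to nitrogen on dry ice. Prepare only one container load at a time, so cells aren't waiting in DMSO.
5. After a week or more, thaw one vial per line in a 30°C bath until the ice just disappears. Dilute tenfold, spin gently and resuspend in fresh medium. Keep them dark overnight, then in dim light, and restore selection after two or three days.

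Before retiring a line, I'd want to see regrowth under selection within two to three weeks, no new contamination, and expression matching its live counterpart after two passages. Check the cassette by PCR too, because resistance can persist after the insert is lost. For key lines, rescue the episome into E. coli and sequence it. Thaw a few nitrogen test vials as well, and never spend a line's only master on testing.

Until a six-month test thaw succeeds, keep selective agar slants in cool, dim conditions, transferring every two to three months. Bank the E. coli donors too, so that any lost line can be remade.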